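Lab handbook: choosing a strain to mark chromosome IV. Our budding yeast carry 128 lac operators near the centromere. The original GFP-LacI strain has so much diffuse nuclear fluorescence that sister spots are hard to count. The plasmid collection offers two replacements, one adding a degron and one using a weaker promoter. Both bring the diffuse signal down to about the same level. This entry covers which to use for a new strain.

1. Choose stable GFP-LacI on the weaker promoter. Degradation can remove bound molecules, acting as an extra off-rate, so equal free concentrations need not fill equal numbers of operators.
2. Image any degron candidate beside it with identical settings, comparing background-subtracted spots at matched nuclear fluorescence. Degron spots may be an order of magnitude dimmer, but measure this, because the degron could also hinder binding directly.
3. Keep the lowest expression at which spot brightness is near its plateau, because further protein mostly adds background.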